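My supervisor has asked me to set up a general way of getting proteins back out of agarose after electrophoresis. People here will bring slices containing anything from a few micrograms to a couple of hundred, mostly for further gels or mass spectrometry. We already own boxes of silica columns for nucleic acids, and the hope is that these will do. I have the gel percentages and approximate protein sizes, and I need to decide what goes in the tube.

I should design this around getting protein off the column. If I copy DNA extraction, binding may look fine while elution fails, perhaps because hot protein oxidizes into aggregates. So my firm rule is about 1% fresh DTT or β-mercaptoethanol before any heat. Saving it for the eluent is too late.

My order will be one part gel, ten parts 7.5 M NaI, four parts 3.75 M NaCl, then reductant. That makes 5 M NaI and 1 M NaCl, and I want agarose near 0.6%, never above 0.8%. A pH just under 5 gives small proteins a little extra binding. After the briefest heating that dissolves the gel, I load in portions, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris at pH 8.

The evidence is thin, so I will track a known load through every fraction by SDS-PAGE, with and without reductant. I must also tell people that this is unsuitable for polyacrylamide, or for samples needing native activity or intact disulfides.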